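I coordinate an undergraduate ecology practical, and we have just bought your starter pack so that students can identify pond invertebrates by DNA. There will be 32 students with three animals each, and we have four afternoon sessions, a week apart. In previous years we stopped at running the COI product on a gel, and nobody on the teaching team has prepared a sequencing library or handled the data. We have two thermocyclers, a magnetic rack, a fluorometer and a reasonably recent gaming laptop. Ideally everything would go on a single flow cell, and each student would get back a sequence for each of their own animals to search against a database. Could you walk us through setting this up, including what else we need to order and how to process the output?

One MinION flow cell is ample. Order extraction reagents, PCR mix, AMPure beads, fluorometer reagents and, unless included, the Ligation Sequencing Kit and its NEBNext companion module. Buy tagged versions of your COI primers, 13 forward and 8 reverse, covering 96 animals plus eight controls.

1. In week one, photograph animals, extract DNA from a leg or snippet, and run PCRs with preassigned tag pairs.
2. In week two, check gels, repeat failures, then pool and bead-clean.
3. In week three, prepare one library following the amplicon ligation protocol, using Short Fragment Buffer. Sequence overnight in MinKNOW with high-accuracy basecalling (ideally on NVIDIA graphics) and sleep disabled.
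4. Before week four, give ONTbarcoder the FASTQ and tag sheet. Students then search their consensus sequences in BOLD.

Rehearse loading beforehand, and keep spare sequences for students whose PCRs fail.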